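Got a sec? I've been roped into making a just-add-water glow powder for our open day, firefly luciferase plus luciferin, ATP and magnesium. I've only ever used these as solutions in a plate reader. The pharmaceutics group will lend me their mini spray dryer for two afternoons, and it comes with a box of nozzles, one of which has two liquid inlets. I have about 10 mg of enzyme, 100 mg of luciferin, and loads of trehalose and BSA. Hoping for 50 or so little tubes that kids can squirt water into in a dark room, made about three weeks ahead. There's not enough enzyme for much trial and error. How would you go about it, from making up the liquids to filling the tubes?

I'd dry enzyme and substrates separately with the ordinary nozzle, then blend. The two-inlet nozzle lets them meet while wet. Feeding enzyme through its outer channel and substrates through the inner may limit reaction, since droplet surfaces dry first, but you haven't enough luciferase to test that.

1. Spend afternoon one practising with trehalose/BSA and checking one tube's brightness in solution.
2. Dissolve the enzyme, 2.5 g trehalose and 100 mg BSA in 25 mL cold 50 mM HEPES, pH 7.8.
3. Make another 25 mL containing 2.5 g trehalose, 15 mg D-luciferin potassium salt, 60 mg ATP and 120 mg magnesium sulfate heptahydrate, adjusted to pH 7.8. Protect from light.
4. Dry at about 50 °C outlet, testing a fifth of the enzyme first. If it dies, freeze dry the rest.
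5. Vacuum desiccate overnight, blend and divide into 50 tubes.
6. Refrigerate in foil with desiccant.

Warm before opening, let eyes adjust, and add 1 mL water.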